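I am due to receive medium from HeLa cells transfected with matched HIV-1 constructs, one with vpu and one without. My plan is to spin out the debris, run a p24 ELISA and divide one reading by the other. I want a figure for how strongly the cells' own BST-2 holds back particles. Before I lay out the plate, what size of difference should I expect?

I should expect roughly 5–8-fold in cleared medium, but pelleted material can show about 20-fold, so my planned number could misstate the particle effect. Labs get different results here, and I need to check my own samples.

The ELISA sees free antigen along with particles. Perhaps less of the p24 is pelletable without Vpu, or perhaps uneven transfection or loss of a tiny pellet exaggerates the pellet figure.

I will save some of each cleared medium, spin equal volumes at 23,000 g for three hours, and assay input, pellet and leftover liquid together in matched buffer. The last two amounts must add up to the first, or I have a recovery or interference problem to fix. With f as pellet p24 over input p24, the pellet ratio equals the medium ratio × f(with Vpu) / f(without Vpu). I will also request cell lysates to compare total p24 production.

If the ratios disagree, I will report both with recovery. Until then, I will call my number a change in supernatant antigen, and claim no minimum for particles.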